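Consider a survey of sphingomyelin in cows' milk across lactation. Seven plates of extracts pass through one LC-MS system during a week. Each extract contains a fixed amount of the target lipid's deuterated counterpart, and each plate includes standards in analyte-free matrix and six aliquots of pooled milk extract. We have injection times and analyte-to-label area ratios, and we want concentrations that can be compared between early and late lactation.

An extract of concentration C, injected at time t, gives the ratio

R = a(t) + b(t)C.

Dividing by the labelled signal removes whatever affects both compounds proportionally. Anything else remains in b(t), which can therefore change over days despite co-elution.

Applying a curve measured at time s, with a nearly constant intercept, gives

estimated C = [R − a(s)]/b(s) ≈ C × b(t)/b(s).

Thus a slope that has grown by a quarter inflates the answer by a quarter. Goodness of fit appears nowhere in this expression. Pooling the standards merely substitutes another constant denominator, leaving the dependence on t.

For gradual change, the error factor approaches one as s approaches t. The method follows: fit each plate's standards separately, weighted 1/C, discard failed curves, and calculate (R − a)/b with the curve closest in time to each injection.

The pooled milk tests the assumption of gradual change, since its true concentration is fixed. Its recalculated values should have neither trend nor steps. The algebra predicts no cause or direction for the drift, and neither is established.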